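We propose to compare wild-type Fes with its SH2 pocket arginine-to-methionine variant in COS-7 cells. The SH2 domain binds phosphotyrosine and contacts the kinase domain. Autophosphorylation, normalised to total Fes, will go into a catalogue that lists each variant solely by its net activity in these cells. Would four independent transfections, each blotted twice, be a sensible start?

The substitution sits in a domain with two roles and might disturb both, so I considered whether some of this effort should go into separating them. Such double damage misleads when the whole outcome is assigned to one role. A DNA deletion, for instance, can also remove transcription stop signals, possibly making the deleted region look like a neighbouring gene's regulator. In Fes, this mutation perturbs the kinase-activating surface, so lost activity could be wrongly assigned to lost binding.

Your catalogue, however, assigns no cause. Whether the variant acts through binding, the interface or both, its entry is the same number. Go ahead with four transfections on separate days, each with wild type alongside. Average the duplicate blots, and report the variant's relative activity with a confidence interval based on four replicates.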